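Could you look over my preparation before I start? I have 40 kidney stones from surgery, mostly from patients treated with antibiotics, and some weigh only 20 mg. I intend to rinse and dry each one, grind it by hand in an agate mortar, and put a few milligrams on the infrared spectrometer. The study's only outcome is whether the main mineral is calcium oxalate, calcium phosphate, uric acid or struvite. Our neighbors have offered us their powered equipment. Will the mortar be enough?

Stones that contain live organisms sometimes yield barely enough to put one colony on a plate. When they are cultured, cells left inside coarse fragments can make the difference between growth and no growth, which is why brief bead beating is preferred for that job.

Your outcome is the main mineral, measured by infrared absorption. Nothing has to be released alive or land in a small plated aliquot, and the principal component is abundant by definition. The mortar is the right tool.

1. Rinse off blood and let each stone dry at room temperature, since heat can alter hydrated minerals such as struvite.
2. Inspect a cut surface. If there are distinct layers, include all of them in proportion by grinding the whole stone or a representative wedge.
3. Grind to a fine, even powder and mix it well.
4. Collect a background, record the spectrum, and compare it with reference spectra.
5. Clean the mortar and the instrument's sampling surface between stones.

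You can go ahead without borrowing anything.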